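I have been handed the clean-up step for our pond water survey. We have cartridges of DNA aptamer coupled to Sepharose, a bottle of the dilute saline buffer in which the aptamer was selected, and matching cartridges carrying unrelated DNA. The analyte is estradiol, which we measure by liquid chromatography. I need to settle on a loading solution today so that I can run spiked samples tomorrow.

DNA is a polyanion, and in dilute buffer it tends to retain divalent metals whatever its sequence. If I were extracting lead, that would inflate apparent recognition, and I would load and wash in magnesium chloride to suppress it. But estradiol is uncharged near neutral pH, so the backbone has no such ionic hold on it. I have no reason to abandon the conditions in which this aptamer is known to bind. I will condition, load and wash in the selection buffer, then check spike recovery on both kinds of cartridge as usual.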